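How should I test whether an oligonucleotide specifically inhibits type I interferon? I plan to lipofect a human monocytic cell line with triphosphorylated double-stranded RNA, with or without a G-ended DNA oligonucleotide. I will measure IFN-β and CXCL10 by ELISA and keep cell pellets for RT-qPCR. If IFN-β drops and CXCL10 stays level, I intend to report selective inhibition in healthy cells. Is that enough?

**Best answer:** No. In this kind of experiment, CXCL10 secretion can stay normal while viability and global translation fall. In THP-1 cells given this RNA with imDNA, a CpG-free derivative of ODN2216, IFN-β mRNA remains present but is caught in a translational shutdown, while CXCL10 mRNA stays on polysomes. Nobody knows what triggers the shutdown or how CXCL10 escapes. Your combination may behave differently, so check it.

1. Include a viability assay from the start, such as MTT at 20 hours.
2. Measure IFNB1 mRNA alongside secreted IFN-β.
3. If protein falls but mRNA does not, measure translation. At 6 hours, pulse with 1 µg/ml puromycin for 10 minutes, then immunoblot for puromycin against a total protein stain. Compare untreated cells, RNA plus your oligonucleotide, and RNA plus a T-ended control, with cycloheximide as the positive control for shutdown. Unchanged eIF2α and S6 phosphorylation cannot replace this step.
4. Only if you need to claim selective translation, add 100 µg/ml cycloheximide at 8 hours and ultracentrifuge cytosolic lysate through a 10–50% sucrose gradient. Record absorbance at 254 nm, spike four fractions with 1 ng/ml Gaussia luciferase RNA for normalization, and run RT-qPCR on endogenous transcripts. Polysome loss, with IFNB1 lighter and CXCL10 heavier than in the control, indicates selective escape.

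If interferon protein and mRNA fall in proportion with normal viability, look first at signalling, transcription or mRNA stability. If only the protein falls, with normal viability and global translation, examine retention, protein stability, assay interference or interferon-specific translation. If both cytokines fall along with translation, treat it as general toxicity and try a lower dose or another batch.

If viability or translation falls while CXCL10 holds, drop CXCL10 as your health control and do not report selective inhibition in healthy cells.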